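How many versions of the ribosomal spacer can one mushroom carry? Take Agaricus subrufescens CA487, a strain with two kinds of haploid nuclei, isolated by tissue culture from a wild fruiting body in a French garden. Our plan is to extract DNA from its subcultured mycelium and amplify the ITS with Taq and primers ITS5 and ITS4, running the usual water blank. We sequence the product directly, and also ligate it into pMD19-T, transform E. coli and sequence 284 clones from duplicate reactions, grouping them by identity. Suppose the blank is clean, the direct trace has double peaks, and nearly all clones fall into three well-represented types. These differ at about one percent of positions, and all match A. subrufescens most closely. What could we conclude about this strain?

Two kinds of nuclei would give us two ITS types if each kept its ribosomal repeats uniform, so the third type is what we need to explain. Our clones differ from the mushroom's DNA in having passed through Taq and E. coli, and the water blank doesn't control for either.

Could copying errors make a type? One percent of the ITS is roughly seven positions. Taq might leave roughly zero to one error in a typical clone, scattered at different sites. That gives us near-matching singletons, but it won't put the same set of changes into dozens of clones from duplicate reactions.

Chimeras deserve more thought, because template switching or repair of mismatched duplexes in E. coli can reshuffle two real types, and can recur in both reactions. But we would expect an assortment of minor mosaics with different breakpoints, including reciprocal forms. To fool us, nearly all of those events would have to yield one abundant sequence distinct from both parents. That is unlikely, and we can check in the alignment: a type with its own substitutions, also visible in the direct trace, cannot be a simple mosaic of the other two.

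Could we have a mixed culture? A clean blank argues against reagent contamination, and all three types match our species. We would need a second A. subrufescens individual to persist through tissue isolation and subculture, and nothing here suggests that.

So we can conclude that CA487 carries at least three distinct ITS versions. With only two kinds of haploid nuclei, at least one must carry more than one version, meaning its ribosomal repeats are not fully homogenised. Clone counts give only a rough guide to copy proportions, and rarer versions could be missed. To learn which nucleus carries which, and whether they share a locus, we would type homokaryons and single-spore progeny. Hybrid ancestry is possible, but these data alone don't establish it.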